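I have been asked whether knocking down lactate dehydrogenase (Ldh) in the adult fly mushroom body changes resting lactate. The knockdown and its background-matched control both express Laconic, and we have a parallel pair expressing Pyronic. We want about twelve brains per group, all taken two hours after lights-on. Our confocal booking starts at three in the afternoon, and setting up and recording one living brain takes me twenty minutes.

I will fix the brains in the morning, in ice-cold 4% paraformaldehyde for 30 to 45 minutes, and image them afterward. My instinct was that fixation would release the lactate and ruin the sensor, but relative differences remain detectable, possibly because the sensor's conformation is preserved. Live recording would spread my samples across hours of circadian time.

I will dissect in PBS, alternating genotypes and keeping the delay before fixation short and equal. Every brain gets 40 minutes of fixative, a rinse and the same mounting medium. If imaging slips overnight, I will keep the slides dark at 4°C and check stability with identically stored lactate controls.

I will excite the sensor itself at 458 nm, collect donor and acceptor emission, and remove background by linear unmixing. Then I will calculate R = YFP/CFP, meaning acceptor over donor, with one value per brain for each lobe. Pooling lobes could dilute a local effect. Binding lowers FRET in both sensors, so higher R means less metabolite.

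I need three checks. First, I will bathe fresh brains in 40 mM lactate or PBS alone and process them like the samples. Lactate should lower Laconic R, and that shift against the scatter will help me judge whether twelve brains are enough. Without a shift, a null result is uninterpretable. Second, the α lobes, where Ldh is scarce, should not change. Third, I will repeat everything with the Pyronic flies, since opposite shifts from the same fluorophores argue against a shared artifact.

In knockdown γ lobes I expect higher Laconic R and lower Pyronic R. Less lactate and more pyruvate would suggest that these neurons use Ldh to maintain a resting lactate pool. Published support for this preparation is thin, so I will rely on my controls and report direction only, making no claims about concentration or flux.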